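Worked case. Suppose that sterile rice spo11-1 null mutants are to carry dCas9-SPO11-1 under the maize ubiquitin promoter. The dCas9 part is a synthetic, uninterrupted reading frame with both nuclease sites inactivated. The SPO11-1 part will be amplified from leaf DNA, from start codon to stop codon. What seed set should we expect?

Stray cutting by Cas9 is no concern, since its nuclease sites are disabled. The uninterrupted reading frame is more interesting, because a gene reduced to its coding sequence can lose information needed for expression. A fusion made with SPO11-1 cDNA can fail to restore rice fertility, possibly through lost splice forms or weaker expression, and should not be expected to stimulate crossovers.

Such a loss requires that introns have been removed. Here none have: Cas9 is bacterial and never had any, and leaf DNA supplies SPO11-1 with all of its own.

Build the construct as planned, and expect fertility to approach normal in lines that express it well. Results differ between laboratories, so let the planned seed counts confirm rescue. Any later pollen typing over short intervals needs mixed parental pollen alongside, since false recombinants can be as common as real ones.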